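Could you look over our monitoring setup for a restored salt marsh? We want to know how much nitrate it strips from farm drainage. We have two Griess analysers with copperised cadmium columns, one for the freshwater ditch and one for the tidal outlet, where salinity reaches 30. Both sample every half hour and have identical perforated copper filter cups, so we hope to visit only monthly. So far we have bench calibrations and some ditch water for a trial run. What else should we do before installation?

Replace the cups first, because they could make your marsh appear to remove nitrate that is still there. At the outlet, thiols and chloride may preserve dissolved copper as Cu(I). This is believed to consume the diazonium intermediate needed for colour, although the evidence for the mechanism is indirect. Readings can end up 20–90% too low.

Identical cups will not cancel the error, since it tends to be larger in saltier water. Your bench standards and ditch trial could both look perfect, as could ditch water mixed with standard seawater. The copper on your columns is a different matter, as the cadmium beneath protects it from corroding.

1. Rebuild both inlets with 0.45 µm polyethersulfone filters and plastic holders and guards. Check the mounts for copper alloys and copper paint. Nobody has established how far away is far enough.
2. Budget for regular filter swaps. Visit frequently at first to learn whether monthly service is realistic, and consider a wiper or micropatterned surfaces if it is not.
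3. Before keeping any biocidal component, collect fresh outlet water at low, middle and high salinity. Split each batch between that component and a wholly plastic inlet, allow the half-hour standing time, and take several readings. Work out 100 × (candidate/plastic − 1) to get percentage bias. Reject the component if its readings fall short by more than the repeatability. Give this step priority, and do not substitute a Cu(II) spike, which cadmium systems tolerate to about millimolar levels.
4. Give copper parts a second test using artificial seawater, a known nitrate addition and 8 mg/L glutathione. This supplies the thiol that ordinary standards lack.
5. After installation, take bottle samples clear of each inlet, timed to match the analysers over a tidal cycle. Look for analyser deficits that change with salinity, even if the tidal curves seem sensible.

Please do not rely on masking agents or chloride-free reagents to save the cups, as neither is a proven fix.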